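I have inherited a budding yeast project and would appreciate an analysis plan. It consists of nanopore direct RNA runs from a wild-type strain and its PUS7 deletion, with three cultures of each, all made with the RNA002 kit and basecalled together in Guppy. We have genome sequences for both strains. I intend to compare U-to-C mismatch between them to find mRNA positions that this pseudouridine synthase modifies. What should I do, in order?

Whether pseudouridine shows up as a C depends on the sequencing chemistry and its basecaller. With RNA004 the miscall largely disappears, so demanding it loses real sites, and one scores Dorado occupancy against unmodified 9-mer background instead. Your kit was RNA002, where the miscall is the established signal. Go ahead with the comparison you propose.

First, map all six runs with identical settings and retain unambiguous alignments. Yeast has many duplicated genes, and a read placed on the wrong copy can introduce a convincing mismatch.

Second, use your genome sequences to mask positions where either strain differs from the reference. This keeps a strain difference from being mistaken for enzyme activity.

Third, count U and C reads at each remaining uridine. A minimum of about 20 reads per culture is a reasonable starting point. Treat positions poorly covered in the deletion as untested.

Fourth, compute C divided by U plus C for every culture, then subtract the deletion mean from the wild-type mean. The deletion supplies the background error at that very position.

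Fifth, test the difference with a count model that allows for variation among cultures, such as a beta-binomial model, and control the false discovery rate. Rank the sites whose mismatch falls consistently when the enzyme is missing. Mismatch that persists could reflect another synthase or ordinary basecalling error.

Sixth, inspect the leading candidates for repetitive sequence and neighbouring modifications, then confirm those that matter by chemical mapping. Describe them as Pus7-dependent, since a deletion can act indirectly. The mismatch percentage is not a direct measure of the fraction modified.

Performance has been uneven from one laboratory to another, so see whether established Pus7 targets with good coverage lose their mismatch in your deletion. If they do, you have a useful internal check on the whole analysis.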